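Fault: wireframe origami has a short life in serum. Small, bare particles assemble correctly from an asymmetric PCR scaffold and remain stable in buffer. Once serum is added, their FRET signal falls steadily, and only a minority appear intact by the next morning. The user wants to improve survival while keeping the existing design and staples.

Remake the scaffold with 20% α-thio-dNTPs, using 160 µM unmodified and 40 µM modified nucleotide for each base. With 15–20%, expect around half the particles to withstand ten hours, up from about a quarter. Going higher backfires, since shares of 35–50% disrupt folding while PCR remains productive. If microscopy reveals more unfolded scaffold than in an unmodified control, cut the share instead of adding staples. These figures rest on one geometry, so verify yours by comparing folding and survival from 0 to 35% with a single batch of serum.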